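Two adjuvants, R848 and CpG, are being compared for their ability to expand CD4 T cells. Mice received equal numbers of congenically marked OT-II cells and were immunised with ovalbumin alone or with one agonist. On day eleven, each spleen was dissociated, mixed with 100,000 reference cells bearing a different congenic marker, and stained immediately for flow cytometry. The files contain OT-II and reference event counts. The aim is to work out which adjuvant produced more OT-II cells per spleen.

The calculation follows from how cells become recorded events.

1. Establish what determined the cell number. In co-cultures with GM-CSF dendritic cells, TLR7 and TLR9 agonists induce nitric oxide and prostaglandin E2, which can arrest T cells and make a useful adjuvant look harmful. Such cultures need combined nitric oxide synthase and cyclooxygenase inhibition to expose stimulation. Here, the cells expanded in mice and went straight to staining. No culture intervened, and any restraint within the animal is part of the adjuvant's real performance. Ordinary counting answers the question.

2. Describe the sampling. Let the suspension contain N live OT-II cells and R added reference cells. Staining and acquisition recover an unknown fraction f. If the populations are well mixed and recovered equally, the expected OT-II events are T = f × N, and the expected reference events are E = f × R.

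3. Cancel the unknown fraction. Dividing gives T ÷ E = N ÷ R, so N = (T ÷ E) × R. For these samples, multiply the event ratio by 100,000. Unlike a percentage of splenocytes, this value does not shrink merely because an adjuvant expands other populations.

4. Apply consistent gates. Select live single cells, separate the populations by their congenic markers, and calculate N for every mouse. Relative counting error is approximately √(1/T + 1/E), so check that both gates hold enough events.

5. Express the adjuvant effect. Because expansion is multiplicative, divide each agonist group's geometric mean by that of the ovalbumin-only group. Compare log counts with the mouse as the experimental unit, and give confidence intervals.

6. Read the ranking directly. If one group has convincingly higher counts, its adjuvant produced more splenic OT-II cells at this dose and time. No inhibitor experiment is needed to support that conclusion.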